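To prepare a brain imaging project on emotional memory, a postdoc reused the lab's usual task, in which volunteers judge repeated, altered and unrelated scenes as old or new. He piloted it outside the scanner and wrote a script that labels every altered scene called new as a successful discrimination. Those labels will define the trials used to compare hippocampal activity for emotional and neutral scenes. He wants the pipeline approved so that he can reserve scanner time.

The labels need fixing before scanning. His success bin mixes detected changes with trials on which the original was never retrieved. If that mixture varies with emotion, the imaging contrast could reflect forgetting, and the behavioral ranking could even flip.

He should offer "old," "similar" and "new" under uniform instructions, with unrelated scenes in every category. Altered scenes then belong in three separate bins: "similar" for a likely detected change, "old" for likely confusion and "new" for likely retrieval failure. The accompanying behavioral score, per volunteer and category, is P(similar | altered) − P(similar | unrelated). Recognition is P(old | repeated) − P(old | unrelated).

A fresh pilot should confirm that repeats seldom draw "similar," which would otherwise hint at uncertainty. It should use the scanner timing, because evidence is narrow and an emotional advantage may not appear with very brief viewing. Independent arousal ratings for all scenes will help him distinguish arousal from valence. Even the improved labels describe behavior and do not directly measure neural pattern separation.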